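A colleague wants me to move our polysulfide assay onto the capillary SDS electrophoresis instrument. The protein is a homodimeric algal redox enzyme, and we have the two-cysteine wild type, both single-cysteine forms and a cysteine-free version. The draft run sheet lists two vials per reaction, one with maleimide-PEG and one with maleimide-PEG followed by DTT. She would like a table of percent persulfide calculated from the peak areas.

A separation shows the molecules that survive sample preparation. Maleimide-PEG treatment can break a sulfur bridge between subunits, so a DTT-sensitive PEG-monomer peak could come from protein that was entirely dimeric. That happens in the vial, and using a capillary changes nothing about it. The essential addition to this run sheet is a vial with no label.

I will start each construct at 20 µM and pH 8, with 15 minutes at 30 °C in 0.5 mM polysulfide. Parallel references get 1 mM DTT or 5 mM CuCl₂. Every reaction then supplies three vials: unlabeled, labeled with 1–5 mM reagent, and labeled before excess DTT. I will run them consecutively in non-reducing SDS buffer, skip the kit's heating step, and use the reduced reference to check that the subunits still separate.

My first column will be crosslinked fraction, calculated from the unlabeled vial's corrected peak areas as dimer / (dimer + monomer). Each construct needs its own value, because a cysteine deprived of its partner may reach for another subunit.

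Then I will compare traces. Starting monomer that gains removable PEG supports a persulfide or longer chain, provided it cannot bridge internally. Starting dimer that turns into PEG-monomer suggests bridge cleavage. Dimer that only DTT separates fits a disulfide, so a stable copper reference proves nothing about the polysulfide sample. Wild-type monomer that refuses label suggests an internal bridge.

I will also request masses with and without iodoacetamide, covering monomers and dimers. I am looking for 32 Da per sulfur, 57 Da per alkylation and 89 Da for trapped persulfide. Extra sulfur without alkylation would indicate a polysulfide bridge.

The cleavage chemistry is inferred, and from a different protein, so these paired traces are my check. Any sample lacking its unlabeled trace goes into the table only as a DTT-reversible adduct, either persulfide or labile bridge.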